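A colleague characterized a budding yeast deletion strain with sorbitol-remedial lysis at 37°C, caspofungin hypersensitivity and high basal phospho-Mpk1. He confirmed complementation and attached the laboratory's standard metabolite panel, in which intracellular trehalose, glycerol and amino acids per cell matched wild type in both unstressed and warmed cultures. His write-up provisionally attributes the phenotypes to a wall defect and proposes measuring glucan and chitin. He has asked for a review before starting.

Wall stress reflects both the condition of the wall and the pressure behind it. These phenotypes can therefore also appear when retained glycerol drives up turgor inside a well-fortified cell. That explanation requires excess intracellular glycerol, and his panel shows wild-type amounts even while Mpk1 is active. There is thus no reason to construct a gpd1Δ gpd2Δ derivative before proceeding. His provisional interpretation is appropriate, and he should carry out the glucan and chitin measurements as proposed, with the parent and complemented strain grown alongside.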